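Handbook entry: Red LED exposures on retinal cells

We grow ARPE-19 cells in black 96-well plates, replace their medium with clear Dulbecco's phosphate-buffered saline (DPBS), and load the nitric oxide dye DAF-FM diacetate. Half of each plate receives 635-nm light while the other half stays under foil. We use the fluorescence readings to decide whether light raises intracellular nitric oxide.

These readings come from cells whose fuel left with the medium, and fuel can decide whether light has an effect and in which direction.

1. Add 8 mM sodium pyruvate to the exposure buffer. Expect a rise of roughly 15%, whereas plain DPBS may show nothing.
2. Never swap fuels unchecked. Succinate can turn the rise into a fall of about a fifth, and glucose is untested.
3. Pilot pyruvate, no substrate and any intended alternative, each against its own covered wells, because these expectations rest on one cell line, wavelength and probe.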